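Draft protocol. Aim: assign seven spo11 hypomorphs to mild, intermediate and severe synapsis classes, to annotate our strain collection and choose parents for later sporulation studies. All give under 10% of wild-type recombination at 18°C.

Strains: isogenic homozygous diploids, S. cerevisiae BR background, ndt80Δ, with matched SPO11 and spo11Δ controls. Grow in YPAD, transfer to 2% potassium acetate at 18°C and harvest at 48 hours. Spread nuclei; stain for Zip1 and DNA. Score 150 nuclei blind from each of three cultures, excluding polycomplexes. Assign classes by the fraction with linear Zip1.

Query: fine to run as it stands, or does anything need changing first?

Blind scoring of three cultures should resolve broad classes. Excluding polycomplexes prevents Zip1 aggregates from being counted as synapsis, provided the nuclei containing them stay in the denominator. Temperature sensitivity is also accounted for, since recombination was measured at the same 18°C.

The ndt80Δ background looks like a convenient way to hold every strain at one stage, but it is unlikely to affect them equally. Ndt80 drives exit from prophase and helps close the period of break formation. Wild-type chromosomes synapse and then suppress further breaks, so extra time adds little. In a hypomorph, unsynapsed chromosomes remain competent for breakage, and arrest lets weak Spo11 keep working. With NDT80 present, the same cell might generate too little checkpoint signal to delay division and leave prophase poorly synapsed.

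Arrest could therefore allow weak alleles to catch up, compressing or shifting the classes. Cold may further alter the balance between break formation and progression, so 48 hours is not necessarily a comparable endpoint. The controls would not expose this: SPO11 would synapse and spo11Δ would remain defective regardless. Low recombination does not exclude the problem either, because a modest number of initiation sites can support considerable linear Zip1, especially when any linear stretch counts as positive.

The direction of this bias is fairly likely, though its size for each allele is uncertain. It matters because the labels will guide the choice of strains that must actually sporulate.

The protocol should change first. Assign classes in NDT80 versions of the strains, using a time course at 18°C with nuclear divisions followed by DNA staining, and score the extent of synapsis at its peak. Any ndt80Δ results should be annotated separately as synapsis achieved during arrest.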